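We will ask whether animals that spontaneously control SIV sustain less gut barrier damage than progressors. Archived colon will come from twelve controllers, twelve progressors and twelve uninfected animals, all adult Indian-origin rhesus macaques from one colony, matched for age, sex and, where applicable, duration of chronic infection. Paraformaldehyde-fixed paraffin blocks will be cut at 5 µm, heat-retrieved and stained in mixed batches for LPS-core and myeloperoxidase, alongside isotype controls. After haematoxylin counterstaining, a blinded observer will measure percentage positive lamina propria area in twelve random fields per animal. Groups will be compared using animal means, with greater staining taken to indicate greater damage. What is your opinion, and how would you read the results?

The first thing I notice is that myeloperoxidase is itself a peroxidase. If detection uses horseradish peroxidase, neutrophils could develop chromogen in the LPS sections and create false agreement between the markers. However, fixation, embedding and heat retrieval destroy much of that activity, quenching is routine, and the isotype controls would expose any remainder. They would also reveal macrophage pigment or nonspecific antibody binding.

Next I wonder whether processing moves or removes LPS. Solvents could extract some free material, but bacterial and cell-associated antigen should largely remain in fixed tissue. The blade could drag luminal bacteria across a section, although these would tend to lie on its surface, and the uninfected animals provide a baseline for that artefact. Trace endotoxin in buffers is unlikely to produce localized staining, much less a group difference across mixed batches.

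Fixation can mask epitopes, but the blocks share a fixative and undergo retrieval, and nothing stated suggests that storage differs by group. Haematoxylin could obscure faint signal, but should do so similarly throughout. Inflammation can expand the lamina propria, so I would understand percentage area as staining density rather than total burden.

The markers also complement each other. LPS within the lamina propria indicates that microbial material has crossed the epithelium, while myeloperoxidase mainly reflects the neutrophil response. Lower values for both in controllers than in progressors would support less barrier damage, with the uninfected group showing whether some excess persists. Disagreement between markers would be weaker evidence, since clearance and inflammation can vary independently.

I am reasonably confident that none of these risks undermines the comparison, and I would go ahead as planned. I would read reduced staining as evidence that spontaneous control is associated with less colonic barrier damage, without inferring which causes the other.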